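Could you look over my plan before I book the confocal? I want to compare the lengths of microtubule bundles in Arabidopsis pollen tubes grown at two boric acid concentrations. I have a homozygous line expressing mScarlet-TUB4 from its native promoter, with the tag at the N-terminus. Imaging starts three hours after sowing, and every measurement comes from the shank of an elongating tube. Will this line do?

Yes, keep your line. Tagged tubulins give mostly diffuse signal in Arabidopsis grains, so filming hydration would call for the MAP4 microtubule-binding domain reporter LAT52::mCherry-MBD. All your measurements come from growing tubes, where mScarlet-TUB4 does label filaments.

Split each pollen batch between the two media, use identical imaging settings, and trace bundles within a fixed region behind the tip. Repeat with several plants. Experience with these markers differs among labs, so first confirm that you see shank bundles and that they disappear after about 15 minutes in 1.5 μM oryzalin.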